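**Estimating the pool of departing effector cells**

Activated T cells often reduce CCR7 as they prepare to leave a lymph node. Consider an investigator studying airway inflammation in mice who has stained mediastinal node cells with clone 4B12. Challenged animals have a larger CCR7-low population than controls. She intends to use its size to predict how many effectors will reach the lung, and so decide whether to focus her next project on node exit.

A quick prediction could point in the wrong direction. CCL19 bound to CCR7 interferes with 4B12, so cells receiving a strong signal to stay may fall into the "departing" gate without losing any surface receptor.

Validate that gate on fresh, chilled cells from both groups. Divide each suspension, mock-wash one portion, and expose the other to ice-cold 0.2 M acetic acid with 0.5 M NaCl for roughly 15–60 seconds. Neutralize at once in excess cold buffered medium, wash twice, and stain the portions identically with a viability dye included.

Compare matched subsets. If challenged cells brighten to the level of washed controls, they were probably masked and should not be counted as CCR7-low effectors. A remaining deficit may reflect internalization or reduced synthesis, while fading controls suggest damage.

Evidence for masking is limited and inconsistent across laboratories. Verify that cold CCL19 loading dims your cells and that your exposure reverses this harmlessly. Finally, occupancy does not prove retention. Count cells in node and lung, or measure egress, before committing to the project.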